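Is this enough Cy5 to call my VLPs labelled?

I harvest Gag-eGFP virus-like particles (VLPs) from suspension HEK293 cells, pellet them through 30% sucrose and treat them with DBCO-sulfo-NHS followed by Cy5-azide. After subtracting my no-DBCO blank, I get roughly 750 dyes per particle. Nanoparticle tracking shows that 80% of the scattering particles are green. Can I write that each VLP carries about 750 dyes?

Not yet. The other fifth is probably extracellular vesicles, which can capture nearly all the dye despite budding from the same cells. They would need 750/0.20 = 3,750 dyes each to explain your entire signal, which is plausible.

Label vesicles from a mock transfection, matching culture history, vesicle concentration and chemistry, and measure their dyes per particle, E. Assuming they resemble yours, each VLP averages (750 − 0.20E)/0.80 dyes. Then image both colours and count how many green particles carry Cy5. It may be only a few percent.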